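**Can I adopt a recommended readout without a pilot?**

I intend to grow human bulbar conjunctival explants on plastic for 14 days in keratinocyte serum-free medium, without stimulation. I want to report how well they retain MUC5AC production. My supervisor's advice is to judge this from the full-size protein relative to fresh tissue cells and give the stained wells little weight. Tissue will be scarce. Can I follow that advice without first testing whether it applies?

Yes. Your conditions are the very ones in which staining is known to outlast production. After two weeks, the outgrowths still have cells positive for PAS and MUC5AC and still shed lectin-reactive mucin. By then, however, MUC5AC mRNA is below detection and very little full-size protein is left in the lysate. You need not spend tissue proving this again. A separate check would be appropriate if you moved to serum, hydrogels, stimulation or longer culture, where the matter is unsettled.

What you cannot omit is the fresh sample from every donor. It is part of the measurement, because a faint smear says little until you know how strong it was at the start.

1. Before plating, set aside some tissue, release its cells with dispase and freeze the lysate.
2. Lyse outgrowths from that donor on days 7 and 14, and measure protein in all three samples.
3. Run 12 µg of each under reducing conditions on one 3–8% Tris-acetate gel, then immunoblot for MUC5AC.
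4. Measure the smear at roughly 500 kDa. If it is weak, resist switching to smaller bands, MUC2 or MUC6, none of which dependably follows its transcript downward.
5. Calculate the percentage retained as 100 × (outgrowth signal per µg) ÷ (fresh signal per µg).

If material allows, follow the transcript against fresh cells by RT-qPCR with CYC1, ATP5B, RPL13A and TOP1 as references. For storage and release, assay lysate and medium separately with UEA-1 on both days and divide by total protein. That assay shows neither which mucin is present nor when it was made.

Skip the pilot and put the tissue toward the fresh references. With no accepted cutoff available, give the actual percentages, and describe production as not maintained wherever the smear has all but disappeared.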